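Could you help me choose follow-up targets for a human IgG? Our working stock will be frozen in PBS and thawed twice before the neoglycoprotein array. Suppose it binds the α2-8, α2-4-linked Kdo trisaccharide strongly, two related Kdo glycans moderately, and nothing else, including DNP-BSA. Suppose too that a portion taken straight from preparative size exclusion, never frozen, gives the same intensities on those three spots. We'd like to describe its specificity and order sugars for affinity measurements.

Treat this as a Kdo-binding antibody and build the follow-up around those three glycans.

A Kdo trisaccharide signal deserves suspicion when it appears after IgG has been frozen in plain PBS, strengthens with further thaws, and skips closely related sugars. In your case, the portion that came straight from size exclusion and never saw a freezer binds just as strongly. Freezing therefore did not create the signal. Recognition of two relatives also fits an ordinary preference for a family of glycans.

Analyze the array in the usual way. Subtract local background, average the replicate spots, and rank the glycans at the same antibody concentration. Compare the three bound glycans with their nearest unbound neighbors on the array to see which features go with recognition.

For the affinity work, order the trisaccharide, both moderate binders and one unbound glycan as a negative control. Titrate each under identical conditions. Describe the antibody as recognizing Kdo glycans, with the trisaccharide giving the strongest array signal, and place the order.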